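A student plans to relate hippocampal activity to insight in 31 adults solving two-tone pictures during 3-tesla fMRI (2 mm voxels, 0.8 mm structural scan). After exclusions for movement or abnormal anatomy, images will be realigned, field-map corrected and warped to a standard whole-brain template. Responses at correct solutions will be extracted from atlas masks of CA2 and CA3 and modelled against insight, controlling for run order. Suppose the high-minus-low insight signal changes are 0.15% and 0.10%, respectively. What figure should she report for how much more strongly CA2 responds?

Let's draw the anatomy to scale before subtracting. CA2 is a strip roughly one to two millimetres across, directly adjoining CA3. Our functional voxels are 2 mm wide, and interpolation and venous drainage at 3 tesla blur the signal further. The 0.8 mm structural scan cannot sharpen those functional data, so both masks sample overlapping mixtures of tissue.

Next we add the whole-brain warp, which can plausibly leave internal hippocampal boundaries a millimetre or two out. That is unlikely to invent an overall insight effect, since high- and low-insight trials share the same misalignment. But an error of that size can move the entire CA2 mask into CA1 or CA3. The gap between masks could then reflect neighbouring tissue, a vein or dilution by fluid, and averaging 31 people would not remove such systematic differences.

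The arithmetic gives us 0.05 percentage points, or 50% more, but she should report neither as how much more strongly CA2 responds, because these data cannot supply that figure. She should report the insight effect for the hippocampus, or for a combined CA2/CA3/dentate region segmented in each participant. Separating CA2 would need submillimetre functional imaging, probably at 7 tesla, and would remain difficult.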